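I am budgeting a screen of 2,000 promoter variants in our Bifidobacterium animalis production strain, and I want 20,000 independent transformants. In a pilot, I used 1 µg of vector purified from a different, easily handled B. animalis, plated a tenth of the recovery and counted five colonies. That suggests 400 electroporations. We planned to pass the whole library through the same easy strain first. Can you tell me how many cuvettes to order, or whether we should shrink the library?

Hold the order, because your estimate applies only to DNA from that intermediate strain. Its methylation need not match your production strain's, and the extra passage could be costing you transformants compared with using unmethylated DNA. Belonging to B. animalis is no assurance of even partial protection.

First, repeat the pilot with vector from dam⁻ dcm⁻ E. coli alongside the current prep. Use 1 µg of each, triplicate pulses, one batch of production cells and a DNA-free blank. There is too little evidence to predict the difference, so budget from your own counts.

Next, calculate efficiency as colonies over micrograms times fraction plated, with both terms in the denominator. Your present figure is 5/(1 × 0.1), or 50 per microgram. The number of cuvettes is 20,000/(efficiency × micrograms per cuvette).

Amplify the library in the dam⁻ dcm⁻ host unless the intermediate wins, and keep enough clones to preserve its diversity. If the workload remains excessive, consider making a restriction-deficient derivative of the production strain, with methylation preserved, as your donor before dropping any variants.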